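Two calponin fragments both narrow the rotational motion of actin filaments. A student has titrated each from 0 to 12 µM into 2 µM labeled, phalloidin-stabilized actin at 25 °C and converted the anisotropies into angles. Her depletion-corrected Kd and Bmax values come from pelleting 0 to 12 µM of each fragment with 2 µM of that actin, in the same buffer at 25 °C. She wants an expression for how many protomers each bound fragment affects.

Suppose fragments bind randomly at occupancy v, each restricting n protomers. A protomer escapes with probability (1 − v)^n. Weighting the bare angle θ0 and saturated angle θsat accordingly gives θ = θsat − (θsat − θ0)(1 − v)^n.

At low occupancy the response depends on nv, so errors in v pass into n. That matters when binding constants are borrowed from another actin concentration, where they may differ. Here both fragments were pelleted at the spectroscopy's own 2 µM, under matching conditions. She can calculate v from her existing curves and fit for an approximate n.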